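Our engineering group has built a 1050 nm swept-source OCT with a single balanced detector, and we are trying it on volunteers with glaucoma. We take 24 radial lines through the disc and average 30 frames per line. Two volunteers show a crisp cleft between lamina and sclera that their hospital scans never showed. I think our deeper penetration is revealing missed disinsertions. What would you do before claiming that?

An OCT interferometer registers only light polarized like its reference beam, and birefringent sclera can shift light out of that state. An intact insertion can therefore look like a cleft across several radial lines, however many frames you average. Neither a swept source nor a single balanced detector prevents this.

Add or borrow a polarization-diversity receiver, equalize the reference power in its two orthogonal channels, and collect dense volumes from both volunteers. Combine the complex fields as |E1 + E2|² and find each cleft there, so that you know you have the right location. Then display that exact section as |E1|² + |E2|². A cleft that closes was caused by birefringence. One that remains, with no shadow to explain it, supports your claim. Make sure the two en face reconstructions tell the same story.

The disagreement with the hospital scans is grounds for suspicion, but comparing devices or beam angles is unvalidated, and agreement would not prove a defect. Until you have two-channel data, present these as possible disinsertions for which birefringence artifact has not been ruled out.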